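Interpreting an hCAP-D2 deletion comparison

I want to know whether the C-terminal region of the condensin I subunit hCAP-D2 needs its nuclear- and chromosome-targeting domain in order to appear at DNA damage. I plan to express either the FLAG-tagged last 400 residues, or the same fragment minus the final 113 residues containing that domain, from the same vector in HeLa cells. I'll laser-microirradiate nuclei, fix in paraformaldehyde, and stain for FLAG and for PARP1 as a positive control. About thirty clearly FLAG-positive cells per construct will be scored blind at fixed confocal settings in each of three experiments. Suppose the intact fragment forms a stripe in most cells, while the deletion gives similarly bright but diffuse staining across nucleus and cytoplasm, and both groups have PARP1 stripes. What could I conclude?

The telling detail is that the deletion stains as brightly as the intact fragment and is present in the nucleus. Removing 113 of 400 residues could destabilise a protein, and a scarce protein might give no visible stripe even if it were recruited normally. For that to explain your result, however, the deletion would have to be substantially less abundant in the cells being scored. You are comparing clearly FLAG-positive cells at fixed settings and seeing similar brightness, so poor expression does not account for the difference.

The spread into the cytoplasm is expected after losing a nuclear-targeting signal. The remaining fragment is roughly 30 to 35 kDa, small enough to enter through nuclear pores by diffusion, and its nuclear staining shows that it has access to the damage. A stripe is a local enrichment over that nuclear background, so recruitment should still be visible. The PARP1 stripes confirm that both groups were damaged and mounted a response, while blind scoring of about ninety cells per construct makes a chance or observer effect unlikely.

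You could conclude that the final 113 residues, which contain the nuclear- and chromosome-targeting domain, are required for this C-terminal hCAP-D2 fragment to accumulate detectably at laser-induced DNA damage in HeLa cells. The last 400 residues are sufficient to reach damage sites, and without that terminal segment the fragment is still made and enters the nucleus but fails to concentrate there.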